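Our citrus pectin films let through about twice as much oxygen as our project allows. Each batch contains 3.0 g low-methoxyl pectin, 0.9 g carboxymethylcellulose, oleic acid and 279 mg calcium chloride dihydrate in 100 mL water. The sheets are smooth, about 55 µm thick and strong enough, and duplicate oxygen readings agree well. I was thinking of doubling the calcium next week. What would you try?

Doubling the calcium risks cracking the sheets. I would hold it at your present 1.9 mmol and deliver it as calcium propionate.

Calcium links pectin through carboxylates, whose share of the carboxyl groups is approximately 1/(1 + 10^(3.5 − pH)). Calcium chloride pulls a blend like yours toward pH 3.5, leaving half those groups protonated, and adding more will not correct that. Weakly basic propionate or acetate lifts the pH to about 4.4–4.8, making around nine in ten available. That is the likely reason their films pass less oxygen at similar strength.

1. Weigh 354 mg anhydrous calcium propionate, which is 1.27 times your dihydrate mass, into 25 mL water. It also discourages mold. If you have none, take 334 mg calcium acetate monohydrate.
2. Prepare the pectin in 50 mL water at 80 °C, then mix in your usual oleic acid.
3. Prepare the carboxymethylcellulose in 25 mL at 70 °C and blend the two polymers at 75 °C.
4. Trickle in the salt under strong stirring, and keep mixing at that temperature for half an hour.
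5. Read the pH at room temperature. It should lie between 4.4 and 5.0. If it is near 3.5, much of the pectin is still protonated.
6. Allow for a liquid up to twice as viscous as usual. If needed, draw it down with a blade set to 1.2 mm, then give it 18 hours at 40 °C.
7. Make your old recipe in parallel and test several films of each at the humidity of use. Compare permeance multiplied by thickness, so a thicker sheet cannot pass for a better material.

That last step matters because not every lab finds an improvement, and I cannot promise your factor of two. Do not count on better carbon dioxide or water vapor barriers either.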